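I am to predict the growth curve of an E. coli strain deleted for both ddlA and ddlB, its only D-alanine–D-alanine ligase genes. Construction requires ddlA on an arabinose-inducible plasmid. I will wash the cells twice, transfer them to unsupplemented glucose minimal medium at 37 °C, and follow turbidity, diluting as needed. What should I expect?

Arabinose carryover is the obvious concern, but two washes will remove nearly all of it.

I also notice that a plasmid needed for construction is being kept for the experiment. That can be a mistake when failed recovery is the only evidence of lethality, since a healthy null may be available and leaky expression would blur its phenotype. For that mistake to occur, though, there has to be a viable null to overlook.

Here there is none. These ligases make a dipeptide required for peptidoglycan, and my medium supplies none. Depletion is the appropriate experiment, and I will run it as planned. I expect growth to continue while existing ligase is diluted, then falter, with lysis if the enzyme falls low enough.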